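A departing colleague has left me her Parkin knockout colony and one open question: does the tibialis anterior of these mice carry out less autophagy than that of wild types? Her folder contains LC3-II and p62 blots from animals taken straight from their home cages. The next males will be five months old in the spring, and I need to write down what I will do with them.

Each LC3-II band in her folder is a balance between autophagosomes being made and being destroyed. Fast and slow turnover can look alike, so I need to hold back destruction with colchicine and see what collects.

My first job is a trial run in fed wild types. I will inject vehicle or 0.4 mg/kg intraperitoneally, repeat at 24 hours, and dissect at 48. LC3-II generally rises without any food withdrawal, but some labs cannot get it to, and nobody has established why. Skipping this check could leave me blind to a real difference. It also gives me a variance for choosing numbers, since five per group would catch only a big effect.

With a clear rise, I need just vehicle and colchicine groups of each genotype, all fed. Without one, or if we decide to ask about induced flux, I will duplicate those groups with food removed during treatment. The dose stays put, because 0.6 mg/kg could kill them.

Fasting needs its own approval. Two days can cost around 20% of body weight and reach humane endpoints, so I would leave water, watch closely, and pilot the briefest fast that yields accumulation. My males are a suitable age, but frail ones might not cope.

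I will run both genotypes together at 100 µg per lane and normalize to a loading control. For each genotype and diet, I will subtract mean vehicle LC3-II from mean colchicine LC3-II, then test genotype by colchicine within each diet.

If fed wild types stay flat, I must call basal flux unresolved, since fasted results speak only to induced flux. Myotubes in 200 nM bafilomycin A1 for 3.5 hours offer another route to the basal question. I will back up any difference with vesicle counts on electron micrographs and check LC3 mRNA. Her p62 readout cannot stand alone, because fasting can push it up.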